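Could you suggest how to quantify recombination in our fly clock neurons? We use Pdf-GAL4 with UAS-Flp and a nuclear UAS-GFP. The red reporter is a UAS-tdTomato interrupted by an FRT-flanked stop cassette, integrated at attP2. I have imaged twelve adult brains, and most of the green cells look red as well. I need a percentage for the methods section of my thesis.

UAS reporters inserted within endogenous genes can stay dark despite GAL4 and Flp, apparently in cells that silence the host gene. Those alleles need a prediction for each cell type, and a broad-driver test if dark. Yours is at attP2, a well-characterised permissive landing site, and it already labels your neurons, so go ahead with a normal count. In each brain, divide the number of red and green cells, counting only those with both colours, by the total number of green cells. Report the mean percentage and its spread as a lower bound on recombination.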